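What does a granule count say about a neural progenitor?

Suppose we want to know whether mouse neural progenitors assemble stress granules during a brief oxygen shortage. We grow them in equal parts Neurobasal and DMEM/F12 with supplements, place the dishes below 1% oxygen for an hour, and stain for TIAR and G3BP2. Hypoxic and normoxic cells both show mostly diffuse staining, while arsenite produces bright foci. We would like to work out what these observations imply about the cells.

Both base media contain sodium pyruvate, giving a mixture of about (0.23 + 0.5)/2, or 0.37 mM. Pyruvate can prevent hypoxic granules in glioblastoma cells, although that evidence is slim and may not transfer to progenitors.

A cell scores positive only if it forms granules, retains them until fixation, and stains successfully. Therefore:

Observed fraction ≈ fraction forming × fraction of those retaining × fraction of those detected.

Arsenite supports only the last term. Retention falls within 15–30 minutes of reoxygenation, so we must fix immediately. Formation depends on both cells and medium, so a low count cannot yet be attributed to the cells. Deoxygenating the medium would leave the suspected inhibitor in place.

It follows that we should remove pyruvate. An hour before hypoxia, we rinse into serum-free, high-glucose DMEM containing glutamine but no pyruvate. Because this also withdraws supplements, a second group receives that medium plus 1 mM pyruvate. A third stays in growth medium, and each has a normoxic partner.

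Hypoxia-specific granules that appear after withdrawal, but not with add-back, would show that pyruvate had masked the response.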